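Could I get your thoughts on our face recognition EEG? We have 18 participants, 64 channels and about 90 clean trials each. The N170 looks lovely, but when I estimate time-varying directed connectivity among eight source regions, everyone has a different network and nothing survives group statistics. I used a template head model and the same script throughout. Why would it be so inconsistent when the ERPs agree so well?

My best bet is unstable source time courses. The N170 tolerates small spatial errors, whereas connectivity depends on single-trial dynamics and is sensitive to leakage, which a template worsens differently in each person.

Check zero-lag correlations between regions and merge or drop near duplicates. Centre the remainder on individual functional peaks, extracting along the dominant orientation so opposing dipoles don't cancel.

Then compare networks from odd and even trials. Disagreement suggests estimation noise, so try four regions, 200 to 250 Hz sampling and slower adaptation. If you fit one Kalman filter to all trials, which can overfit at high sampling rates, also try fitting each trial and averaging the connectivity, accepting some lag. Agreement within people points towards anatomy or real individual differences, where digitised electrodes and MRIs help.

Testing 56 connections across time and frequency also leaves 18 participants little power. I'd test a few predicted connections, faces versus control, averaged over 130 to 200 ms.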